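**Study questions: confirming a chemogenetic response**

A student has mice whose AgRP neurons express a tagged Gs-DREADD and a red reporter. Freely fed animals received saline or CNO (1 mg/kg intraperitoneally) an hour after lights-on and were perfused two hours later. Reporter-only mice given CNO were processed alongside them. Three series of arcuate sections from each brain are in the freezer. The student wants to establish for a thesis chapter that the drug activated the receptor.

**1. Which stain should decide the matter, and how is it scored?**

The student should use phosphorylated CREB (pCREB), which reports signalling downstream of Gs. Each mouse contributes one value, the percentage of red cells that are pCREB-positive. Activation should lift this above both control groups. The other series can be stained for c-fos and the receptor's tag.

**2. CREB regulates Fos, so would unchanged c-fos mean that the receptor failed?**

It would not. CREB phosphorylation is not always sufficient to induce Fos. Gs can produce pCREB and several days of extra eating through AgRP neurons with no evident c-fos increase. It is Gq that yields c-fos, without an evident pCREB increase. This pattern has been examined only narrowly, so the student should check it, using Gq tissue as a positive c-fos control.

**3. How large should a confirmatory cohort be?**

With Δ as the pCREB difference and σ as its between-mouse standard deviation, about 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05. Gq c-fos values cannot supply either number.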